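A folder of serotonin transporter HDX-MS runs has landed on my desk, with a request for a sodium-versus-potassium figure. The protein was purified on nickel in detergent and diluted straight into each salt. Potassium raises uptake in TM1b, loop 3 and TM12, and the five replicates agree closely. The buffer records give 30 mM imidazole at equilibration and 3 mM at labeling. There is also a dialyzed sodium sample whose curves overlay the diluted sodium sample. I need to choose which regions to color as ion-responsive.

The overlay tells me only that carryover is harmless in sodium. Imidazole can leave this transporter nearly unchanged in Na+ yet increase its exchange in K+, so equal concentrations may still distort the comparison. Tight replicates cannot help, because they all share that distortion.

I need potassium data without imidazole. I will dialyze one batch into each salt with the same detergent and lipids, check ligand binding, and split both pools. Half of each will get imidazole back at matched pH, at 30 mM for equilibration and 3 mM for labeling. I will also calculate how much sodium the original eluate contributed.

For each peptide and time, I will take potassium minus sodium uptake. That difference with imidazole, less the difference without it, is the bias. With independent samples, its standard error is √Σ(s²/n), using each of the four conditions' standard deviation s and replicate count n.

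No safe concentration is established, and real responses can overlap with artifacts. I will color only regions whose differences exceed replicate error without imidazole, preferably at successive times.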